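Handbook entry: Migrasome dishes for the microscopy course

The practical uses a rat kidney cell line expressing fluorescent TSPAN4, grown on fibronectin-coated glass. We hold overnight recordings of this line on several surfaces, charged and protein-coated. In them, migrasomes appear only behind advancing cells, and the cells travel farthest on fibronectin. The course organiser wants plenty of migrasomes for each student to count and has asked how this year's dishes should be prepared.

Migrasomes grow on retraction fibres, which can be drawn out either by a crawling cell or by the retreating edge of a stationary one. Where the second route is active, as in primary human marrow stromal cells, poly-L-lysine can give more than a coating chosen for migration. Our recordings show only the crawling route in this line, even on charged glass, so prepare fibronectin as usual.

1. Coat at the fibronectin dose used for the recordings, since it already supports movement. Multiply the dose in µg/cm² by the wetted area in cm² and divide by the volume in mL to obtain µg/mL.
2. Seed thinly in the line's normal medium, because cells need open glass to lay down trails.
3. Culture overnight, so that the timing matches the recordings.
4. Carry the dishes gently, because the fibres break easily.
5. Have students image each cell with its full trail in the TSPAN4 channel, so that distant migrasomes are included. They should count detached ones separately, as their source is uncertain.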